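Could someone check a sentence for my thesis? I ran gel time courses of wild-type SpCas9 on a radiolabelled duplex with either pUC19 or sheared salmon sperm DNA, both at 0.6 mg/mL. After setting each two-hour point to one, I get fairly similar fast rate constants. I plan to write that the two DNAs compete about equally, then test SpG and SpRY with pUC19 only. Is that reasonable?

Best answer: Your rate constants cannot support that sentence, because you divided away how much was cut. Replot product as a fraction of all target in each lane and refit with free amplitudes. With that much salmon DNA, expect an early plateau far below the plasmid curve, despite similar fast rates.

Nor can pUC19 stand in for it with the relaxed variants. They may cut slowly in plasmid and undetectably in sheared genomic DNA. Titrate the two competitors independently, down to about 0.01 mg/mL, and tabulate amplitude and rate where all three enzymes yield product.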